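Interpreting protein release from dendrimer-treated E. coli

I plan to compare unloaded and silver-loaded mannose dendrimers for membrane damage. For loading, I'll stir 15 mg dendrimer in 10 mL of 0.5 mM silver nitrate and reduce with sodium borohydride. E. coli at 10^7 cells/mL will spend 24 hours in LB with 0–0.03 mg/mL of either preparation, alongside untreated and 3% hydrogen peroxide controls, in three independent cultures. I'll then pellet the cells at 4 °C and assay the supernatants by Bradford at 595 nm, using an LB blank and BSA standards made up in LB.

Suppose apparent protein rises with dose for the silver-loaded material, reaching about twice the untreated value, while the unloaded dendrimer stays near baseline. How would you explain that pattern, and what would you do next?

Bradford was developed for soluble proteins in clear, simple buffers, so it assumes that nothing else binds the dye or absorbs at 595 nm. Dendrimers can bind Coomassie, but your flat unloaded series argues against that. Silver particles absorb light, but your recipe gives at most about 1 µg/mL silver at the top dose. That means roughly a few hundredths of an absorbance unit at 595 nm before dilution into reagent, which should matter only if your signal is barely detectable.

LB also contributes peptide background, and inhibited cultures consume less of it. However, short peptides react weakly, and unconsumed medium would only bring readings towards your fresh LB blank. It could not double a clearly positive untreated value.

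The likeliest explanation is therefore silver-dependent protein release through envelope damage or lysis, with little effect from the carrier alone. At 24 hours, you cannot tell whether membrane damage caused death or followed it. Next, follow propidium iodide uptake and viable counts over the first few hours, including silver nitrate at matched total silver to see what the dendrimer adds. Running the supernatants on SDS-PAGE, beside cell-free LB containing loaded dendrimer, would confirm that the extra signal is bacterial protein.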